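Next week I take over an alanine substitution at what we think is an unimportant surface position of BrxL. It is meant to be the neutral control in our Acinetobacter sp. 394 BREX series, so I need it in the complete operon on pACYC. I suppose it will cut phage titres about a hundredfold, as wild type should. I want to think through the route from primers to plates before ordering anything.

Could this control fail for reasons unrelated to the alanine? It easily could if I clone by habit. DH10B can return these operon assemblies with a disabling mutation in nearly all clones, and I would end up calling an innocent position essential.

So DH10B gets only the first task, which is editing and verifying brxL by itself. I need primers for three overlapping products: the edited gene and two pieces covering everything else in the operon plasmid. After gel purification and Gibson assembly, my best option is direct transformation of ER2683, since it maintains the working system. Our vector's marker calls for chloramphenicol at 25 µg/mL.

Junction primers won't be enough, because the damage can sit anywhere. I'll order full plasmid sequences for four colonies.

A clean clone then gets titred from three independent cultures, next to the parent operon, the brxL deletion and vector alone. Protection is the vector-only titre over the clone's titre. My first task on Monday is to prepare competent ER2683, which will also hold the final stock.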